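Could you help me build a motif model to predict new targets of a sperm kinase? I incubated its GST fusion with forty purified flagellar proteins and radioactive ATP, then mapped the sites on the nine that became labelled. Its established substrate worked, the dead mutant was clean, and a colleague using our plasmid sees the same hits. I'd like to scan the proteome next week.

Your bands record what the whole fusion preparation phosphorylates, which can include proteins the untagged kinase leaves alone. Neither control excludes that, and your colleague shares your tag. The model could therefore learn an artefact.

First, digest half your enzyme to release GST, purify away tag and protease, and mock-digest the remainder. Retest all nine hits beside the established substrate, using equimolar enzyme under linear conditions. Divide each background-subtracted signal by the established substrate's. Train on hits whose ratios persist without GST, and exclude those that vanish while the established substrate stays labelled.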